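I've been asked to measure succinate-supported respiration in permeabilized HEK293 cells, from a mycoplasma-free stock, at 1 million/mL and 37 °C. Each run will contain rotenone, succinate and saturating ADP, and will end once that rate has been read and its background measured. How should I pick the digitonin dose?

Contamination would be the standard worry, but this stock is clean. I pause instead over choosing a dose by maximizing a rate, since that can mislead when the dose is carried into a different measurement.

Blood mononuclear cells are the warning. Their titration with succinate and ADP is biphasic, and the peak dose, for unknown reasons, leaves uncoupled capacity below ADP-stimulated capacity. Their dose must come from full runs where both are high and about equal.

That trap involves a later state which the titration never examined. My runs have none. I will report the very state I titrate in, using a cultured line for which this is the established method.

I'll therefore add digitonin in small steps with rotenone, succinate and ADP present, let each rate settle, and use the lowest dose that gives the full response.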